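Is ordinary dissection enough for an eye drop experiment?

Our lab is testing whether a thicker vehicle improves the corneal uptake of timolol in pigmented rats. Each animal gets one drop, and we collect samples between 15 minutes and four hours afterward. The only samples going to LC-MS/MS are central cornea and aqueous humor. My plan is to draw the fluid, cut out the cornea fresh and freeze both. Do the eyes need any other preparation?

No, your plan fits those samples. Extra preparation is worthwhile when you need a separate retinal concentration for a melanin-binding drug. The retina lies against the pigment epithelium and choroid, and a trace of that drug-rich material can multiply its apparent concentration. Fixing the globe in formalin for 90 minutes makes those layers easier to separate.

You are collecting only central cornea and aqueous. The central cornea is unpigmented and does not have to be peeled from a pigmented layer, so there is no such separation to improve. Soaking it would just give the drug a chance to leach out or the tissue a chance to swell.

Work through each eye in this order.

1. Euthanize at the scheduled time and record the actual interval since dosing.
2. Briefly rinse the ocular surface with saline and blot it, so that leftover formulation is not counted as absorbed drug. Use the same rinse for both vehicles, making sure that it clears the thicker one.
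3. Before removing the eye, pass a 30G needle through the peripheral cornea and withdraw about 10 µL of aqueous. Keep the tip away from the iris, and freeze the sample promptly.
4. Enucleate and cut out the central cornea straight away, staying inside the limbus. Take the same area each time and leave the iris behind.
5. Blot the tissue lightly, weigh it in a tared tube and freeze it. Clean your instruments before starting the next eye.
6. Homogenize and extract with an internal standard, then quantify against matrix-matched calibrators with your usual recovery controls.

Compare the vehicles by their concentration-time curves in each sample type. Give the most care to surface rinsing and collection times, because residual drops and rapidly changing early concentrations are the likeliest sources of error here.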